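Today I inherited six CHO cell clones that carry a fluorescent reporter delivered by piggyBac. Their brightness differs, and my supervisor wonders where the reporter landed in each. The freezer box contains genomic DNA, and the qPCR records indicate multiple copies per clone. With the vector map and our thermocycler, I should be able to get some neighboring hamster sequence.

Hamster repeats make degenerate priming look hopeless, but available sites aren't products. An unwanted fragment takes two rare priming events, whereas a preamplified junction takes one. Distinct bands should thus be integrations, provided I restrict low-temperature cycling.

My vector primer gets 20 cycles at 72°C. The walker, with ten degenerate positions and a palindromic anchor, gets just two at 60°C. I'll dilute 25-fold and amplify using their common tail.

This reasoning is inferred from maize, so I'll include each primer alone. If walker-only bands appear, I'll drop a 60°C cycle first.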